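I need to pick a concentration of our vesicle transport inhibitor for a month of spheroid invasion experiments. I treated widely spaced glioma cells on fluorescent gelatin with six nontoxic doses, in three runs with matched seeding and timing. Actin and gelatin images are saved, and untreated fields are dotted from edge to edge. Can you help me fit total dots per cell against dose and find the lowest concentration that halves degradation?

Fit two curves before choosing. Using an actin mask, calculate underlying dots per degrading cell and outside dots per cell-free area, checked against a blank without cells. Your inhibitor could suppress vesicle-borne protease acting at a distance while barely affecting digestion beneath cells. A pooled curve would blend those responses and could mislead your dosing. Also track treated and untreated cells on the same gelatin, because slower cells leave fewer footprints. Unchanged speed argues against that explanation. Then choose the dose that halves the activity you intend to test.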